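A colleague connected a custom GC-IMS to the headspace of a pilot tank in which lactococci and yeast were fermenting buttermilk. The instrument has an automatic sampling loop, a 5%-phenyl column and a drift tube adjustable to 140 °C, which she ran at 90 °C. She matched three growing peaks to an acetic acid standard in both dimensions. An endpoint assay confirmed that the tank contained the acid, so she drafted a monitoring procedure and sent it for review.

The assignment needs more support before this procedure is adopted. The assay establishes presence, yet IMS can miss acetic acid in dairy at around 700 mg/L. Meanwhile, this culture can make ethyl acetate, which may mimic two acid peaks, and diacetyl, which may mimic the third. Automatic sampling changes none of that. The evidence is limited and some instruments resolve all three, so she should test hers as follows.

1. Run separate standards of acetic acid, ethyl acetate, diacetyl and ethanol before naming monomers, dimers or trimers. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Most importantly, measure low-yeast buttermilk with equal or higher assayed acid, or spike tank material with acid at matched pH. Peaks that fail to appear or grow are unlikely to be the acid. A sensitive instrument may well show a real response.

3. If the acid is unsupported, tentatively reassign only the peaks matching her own ester or diacetyl standards. Record the overlaps and monitor acid by the separate assay.

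4. Seek GC-MS confirmation. A scan starting above m/z 47 avoids ethanol but loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

5. If peaks overlap, measure 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, so it can leave one acid peak only to meet another. Cover the whole range and watch for a mixed dimer. Choose the lowest temperature that separates cleanly, possibly near 120 °C, since heating adds noise and may not improve sensitivity. A polar column should resolve remaining coelution.

6. Repeat the standards at the chosen temperature and confirm separation in an ethanol-rich tank sample, checking ethyl acetate separately.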